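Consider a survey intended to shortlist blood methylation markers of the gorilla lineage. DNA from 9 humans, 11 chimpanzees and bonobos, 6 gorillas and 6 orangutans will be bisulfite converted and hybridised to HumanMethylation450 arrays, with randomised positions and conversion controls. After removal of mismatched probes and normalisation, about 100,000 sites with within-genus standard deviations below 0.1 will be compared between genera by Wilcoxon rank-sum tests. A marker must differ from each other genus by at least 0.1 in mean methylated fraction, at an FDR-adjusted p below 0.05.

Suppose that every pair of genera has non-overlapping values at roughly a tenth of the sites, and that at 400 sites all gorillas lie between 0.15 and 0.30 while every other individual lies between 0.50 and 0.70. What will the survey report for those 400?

Let's start with what the array senses, which is C versus T after conversion. A gorilla-specific C-to-T substitution would look unmethylated, but we have removed mismatched probes, and a fixed loss of the cytosine would usually read nearer zero than 0.15 to 0.30. Blood composition could also move the signal, although a gap of roughly 0.35 would need strongly cell-specific sites and very different cell proportions in every gorilla. That matters more for markers near the 0.1 cutoff. With no underlying difference, we would expect overlapping groups.

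Next we ask whether a rank test can produce small enough p-values, since it gives no credit for the width of the gap. Our weakest comparison is six gorillas against six orangutans. There are 924 ways to allocate the ranks, so complete separation gives an exact two-sided p of 2/924, or 0.0022. Against nine humans we get 0.0004, and against eleven chimpanzees and bonobos we get 0.00016.

If only 400 of 100,000 sites separated, those values would not deliver our markers. But about 10,000 separate in each comparison, and all share the minimum p-value. Benjamini-Hochberg adjustment therefore multiplies by about ten, giving roughly 0.022, 0.004 and 0.0016. We need about 4.3% of sites to separate in the weakest comparison, and we have more than twice that. A parametric test would also pass these sites. We should keep to exact p-values, because the continuity-corrected normal approximation gives about 0.005 for six against six, which would be needlessly borderline after adjustment.

Finally, the stated ranges satisfy the standard deviation filter for any realistic spread, and every mean difference is at least 0.20. We should therefore see essentially all 400 reported as gorilla markers, hypomethylated relative to each other genus, with a largest adjusted p of about 0.02.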